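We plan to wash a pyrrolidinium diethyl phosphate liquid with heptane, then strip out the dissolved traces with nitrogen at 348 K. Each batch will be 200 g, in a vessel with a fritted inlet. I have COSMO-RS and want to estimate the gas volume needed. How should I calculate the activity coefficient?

Your estimate needs an absolute value from a method with several grades of refinement. Higher grades aren't necessarily more accurate when they all depend on an imperfect empirical step, here probably the interaction model. Gas demand varies inversely with the coefficient, so an overestimate would have you stop with heptane still present.

In these liquids BP-TZVPD-FINE can make alkane coefficients about ten times too large, even though it is the best choice for alcohols, ketones and ethers. For hydrocarbons, begin with the cheapest, BP-SVP-AM1. It tends to be nearest, erring low, while BP-TZVP errs lower.

Use AM1 geometries and BP/SVP COSMO single points, and halve the result for separate ions unless the software does. Since other groups report varying outcomes, check all three levels against a measured alkane value with this anion before fixing the gas volume.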